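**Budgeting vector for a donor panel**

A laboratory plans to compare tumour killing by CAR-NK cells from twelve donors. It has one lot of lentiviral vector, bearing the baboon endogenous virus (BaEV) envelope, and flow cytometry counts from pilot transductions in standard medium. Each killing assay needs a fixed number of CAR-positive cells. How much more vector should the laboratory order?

The usual calculation scales up the pilot dose, but extra vector brings diminishing returns, and the pilot itself was inefficient. Standard medium has a viscosity near 0.8 centipoise (cP). Raising this to 3 cP with methylcellulose improves BaEV transduction of primary NK cells roughly five- to eightfold, without detectable toxicity. Expect the lower end for a CAR. Commercial enhancers achieve less and contribute nothing in combination.

Repeat the pilot before ordering. Time methylcellulose dilutions through a capillary viscometer at 37°C, taking cP as 0.69 × sample time / water time. Transduce week-expanded cells at a final 3 cP for 24 hours, then wash. Thicker mixtures lose benefit, and the envelope apparently needs a plentiful receptor, as BaEV has here.

Titrate vector downward alongside unthickened controls, counting viable CAR-positive cells around day nine. At the chosen dose, vector required equals pilot vector volume × positive cells needed / positive cells obtained. Subtract existing stock and allow for donor variation. Because the evidence is limited to small cultures, base the order on yields measured in your intended vessel.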